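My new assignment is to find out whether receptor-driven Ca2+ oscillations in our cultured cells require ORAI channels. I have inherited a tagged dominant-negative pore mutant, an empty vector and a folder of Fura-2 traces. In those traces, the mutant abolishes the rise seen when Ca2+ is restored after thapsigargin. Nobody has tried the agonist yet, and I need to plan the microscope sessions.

The usual plan would be to accept the flat add-back as complete block, apply agonist, and call any surviving spikes ORAI-independent. Its flaw is that spiking seems to need very little influx, possibly less than Fura-2 can reveal. A channel containing a mutant subunit is not necessarily silent. Nor can I borrow an answer from another line, because ORAI1-E106Q may leave HEK293 cells oscillating while largely stopping HSG salivary cells.

So my first priority is to see what no entry looks like during agonist stimulation. I will run vector, mutant and zero-entry coverslips together in 2 mM Ca2+, using an ORAI triple knockout or 5 µM Gd3+ for the last group. I will titrate agonist until most vector cells oscillate and use the tag to keep mutant expression comparable.

Next I will apply 5 µM Gd3+ to mutant cells. If their remaining spikes stop, residual entry was probably feeding them. Triple knockouts should show no further inhibition.

After the agonist recordings, I will add thapsigargin so that I can relate each cell's spiking to its maximal entry.

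For scoring, repeated spikes returning to baseline will count as oscillation. A signal holding at least 25% of the initial peak for five minutes is a plateau. Other cells with at most one spike are nonresponders. I need fractions per coverslip and frequency among oscillators, because reduced entry can turn plateaus into oscillations and actually raise the oscillating fraction.

If cells run down, I will repeat with 1 mM Gd3+, which blocks extrusion as well as entry. Restored spiking would indicate intact release and reuptake.

Any claim about NFAT will need its own assay, since cells can spike without moving it into the nucleus. I should also remember that the hidden influx is an inference from short carbachol recordings in HEK293 cells. My own zero-entry comparison has to settle the matter for our line.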